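A neuroscientist would naturally assume that if the same layer of a neural network best matches a brain region in two groups of listeners, the match is secure. Yet changing the scoring method can change the winner, because one method reweights the network's features and another takes them as they come. Recruiting more listeners never exposes this.

Replication tests only what is allowed to vary. A choice common to every replicate contributes nothing to the error bar, however much it affects the answer.

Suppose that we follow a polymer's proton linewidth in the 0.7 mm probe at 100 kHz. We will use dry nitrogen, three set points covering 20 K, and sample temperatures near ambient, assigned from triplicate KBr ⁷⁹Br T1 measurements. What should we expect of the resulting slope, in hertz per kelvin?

The triplicates correspond to the listeners, and the thermometer to the scoring method. Expect a repeatable slope whose uncertainty may be much larger than the fit suggests.

In a 1.3 mm probe, KBr's T1 and shift can give temperatures about 10 K apart, and T1 can exaggerate a span by half even while tracking the set points. That would flatten our slope by about a third. The cause is unknown and experience varies between labs, so for this probe it is a suspicion to test. Unlike a best layer, temperature has a true value, which a further thermometer can help settle.

1. Keep the experiment's spinning rate and gas flows.
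2. At each set point, record T1 and the drift-corrected ⁷⁹Br shift (−0.025 ppm/K), anchored at a known temperature under slow spinning.
3. Repeat with sealed neat methanol, staying below 330 K.
4. Compare absolute temperatures and spans separately.
5. Adopt methanol if another method supports its span within 1–2 K. If no two agree, report the range of slopes.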